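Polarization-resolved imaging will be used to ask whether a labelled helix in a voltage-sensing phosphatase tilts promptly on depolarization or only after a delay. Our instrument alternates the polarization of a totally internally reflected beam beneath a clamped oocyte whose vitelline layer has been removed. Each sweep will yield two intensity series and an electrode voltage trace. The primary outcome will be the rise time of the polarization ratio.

Passivating the coverslip with albumin and timing everything from the electrode trace would be the customary starting point. However, a protein film a few nanometres deep leaves little room for ions to flow beneath the cell. The observed membrane could then reach its new potential late, and we would mistake that for delayed tilting.

We will instead separate membrane from glass with a swollen, ion-permeable polymer bed, shallow enough for evanescent excitation. We have chosen polyethylenimine of molecular weight near 750,000, which cushions the cell despite sharing its positive charge with common adhesives. Cleaned coverslips will receive approximately 8.6 mg/mL in saline for 30 minutes, followed by extensive saline washes, and will remain wet until mounting.

Rise times will be accepted only when they are several times longer than local charging, measured with di-8-ANEPPS against an uncoated reference. Failing that, we will revise the coating or limit the contact area. Evidence for this surface is limited and does not cover submillisecond events, so we will cross-check rapid kinetics using cut-open voltage-clamp fluorimetry.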